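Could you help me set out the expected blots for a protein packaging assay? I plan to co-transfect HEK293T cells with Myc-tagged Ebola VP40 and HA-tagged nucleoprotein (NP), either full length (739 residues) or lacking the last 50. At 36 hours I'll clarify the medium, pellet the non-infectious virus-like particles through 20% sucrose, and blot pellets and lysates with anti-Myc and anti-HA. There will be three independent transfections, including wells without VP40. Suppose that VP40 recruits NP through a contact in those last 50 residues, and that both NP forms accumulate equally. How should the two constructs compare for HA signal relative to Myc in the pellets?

Let's follow each protein from cell to pellet. VP40 buds on its own, so we should get Myc-positive particles with either NP, while HA should come along mainly when NP is recruited.

We might worry that the deletion misfolds NP. It does cut into the small folded C-terminal domain, so local disruption is plausible. But the RNA-binding and oligomerisation core lies far away in the N-terminal part, separated by a long flexible region, and both forms accumulate equally. Global misfolding is therefore unlikely. Local damage would limit how finely we could map the contact from these blots, but under your assumption it gives the same prediction.

Now we ask what else the spin collects. A sucrose cushion passes anything dense and large enough, and NP forms assemblies on cellular RNA that could pellet if dying cells released them. To erase the difference, that background would have to rival the packaged NP. With clarified medium at 36 hours it should be minor, and the wells without VP40 measure it. The sucrose itself is gentle on enveloped particles, and both NPs carry the same small tag, read after denaturation, so neither recovery nor detection should favour one much.

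Finally, we check the denominator. Full-length NP can boost VP40 release, so Myc may be stronger in that lane. Dividing by Myc corrects for particle yield, and with unsaturated bands it won't hide a large drop in NP per particle.

We therefore expect a much higher pellet HA-to-Myc ratio for full-length NP than for the truncation. Full-length NP should give a clear HA band, while the truncated form should be faint or absent, near its background without VP40, even though Myc is still present. Lysates should show comparable HA bands, with the truncated one running slightly faster, and pellets without VP40 should contain little or no HA.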